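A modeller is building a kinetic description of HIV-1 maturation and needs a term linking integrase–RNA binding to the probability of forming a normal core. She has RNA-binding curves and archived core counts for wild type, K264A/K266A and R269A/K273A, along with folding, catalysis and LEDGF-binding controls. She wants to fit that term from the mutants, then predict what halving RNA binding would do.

Let R be retained RNA binding and I retained binding to host INI1/SMARCB1. Both depend on the same C-terminal residues. To first order,

core defect = a(1 − R) + b(1 − I).

Both double mutants give I ≈ R, so

core defect ≈ (a + b)(1 − R).

Her slope therefore estimates a + b, whereas her prediction needs a. Either coefficient could be zero. Folding, catalysis and LEDGF controls never measure I. She should assay both partners in parallel, calculating each as (mutant − background)/(wild type − background), and leave a undetermined without an INI1-sparing mutant or independent evidence.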